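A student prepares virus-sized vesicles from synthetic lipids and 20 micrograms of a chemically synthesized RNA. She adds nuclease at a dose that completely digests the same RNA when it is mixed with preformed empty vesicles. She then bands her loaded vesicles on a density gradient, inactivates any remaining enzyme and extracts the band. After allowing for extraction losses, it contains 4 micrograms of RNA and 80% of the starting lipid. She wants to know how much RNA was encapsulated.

Question 1. Can she count the surviving RNA in the band as cargo?

Yes. That reading becomes unsafe when particles come from cells, whose own RNA complexes can share the band and withstand nuclease. Such work needs the matching fraction from identically processed cells that make no particles. Her ingredients are synthetic, so there are no cellular complexes, and her digestion is known to remove RNA outside the vesicles.

Question 2. What is the encapsulation efficiency?

Dividing protected RNA by input RNA gives 4/20, so 20% was recovered as cargo. She collected only 80% of the lipid, so the efficiency before that loss is 4/(20 × 0.80), or 25%. This correction assumes that lost and recovered vesicles were equally loaded.

Question 3. What should she do before reporting it?

She should repeat the measurement on independent batches, then give the mean and spread of both percentages along with the digestion conditions. She needs no mock cell preparation, because the RNA she added is the only RNA in the system.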